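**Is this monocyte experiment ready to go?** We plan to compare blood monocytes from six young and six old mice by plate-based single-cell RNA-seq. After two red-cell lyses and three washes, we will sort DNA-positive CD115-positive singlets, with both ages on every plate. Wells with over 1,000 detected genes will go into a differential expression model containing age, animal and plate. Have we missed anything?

**Best answer:** Most people would ask about batch effects, but mixing ages on each plate covers that.

I would question the assumption that one sorted event is one cell. Whenever things can travel together unresolved, their combined contents get credited to an individual. Stressed bacterial biofilms, for instance, can stay clumped after sonication, so a single colony probably stands for many cells.

Your DNA gate establishes that a nucleus is present. A reticulocyte, an immature red cell, has none and could ride along, while the monocyte supplies enough genes to pass your filter. Its globin would consume reads, and uneven carryover could resemble ageing.

Even with your cleanup, roughly 40% of passing wells can contain haemoglobin transcripts, some at very high levels, so amend the model first. Score each well by averaging log(CPM + 1), where CPM is normalised counts per million, over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. The histogram may show tiers, probably from co-sorted red cells. Cut at its valleys, keep clear monocytes with adequate non-globin depth, and add tier as a covariate.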